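When a blocker disturbs two processes that feed one measurement, both get booked to the target on its label. Two cases from my reading show this.

Clodronate liposomes are injected into a mouse's abdomen to kill the macrophages there. They also drain into the blood and kill most liver macrophages, even at low doses. An outcome credited to the abdominal cells could therefore belong partly to the liver.

Ecologists estimate methane from microbes called methanogens by inhibiting them with BES and subtracting. In oxygenated lake water, BES can also stimulate methane production, possibly through photosynthetic bacteria. Here the second effect opposes the first, so the target gets too little credit.

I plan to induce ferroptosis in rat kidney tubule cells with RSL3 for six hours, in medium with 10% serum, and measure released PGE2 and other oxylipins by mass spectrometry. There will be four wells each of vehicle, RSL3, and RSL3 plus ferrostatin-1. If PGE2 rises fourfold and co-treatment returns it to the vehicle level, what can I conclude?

I too would be crediting a blocker's whole effect to one process, and anything else it suppresses would swell that credit. My second process could be everyday prostaglandin synthesis. Ferrostatin-1 can lower this in healthy mouse fibroblasts, possibly because synthesis needs lipid peroxides. For kidney cells that's only a suspicion, but if it quartered output in every well, I'd see perfect rescue with the fourfold induction intact.

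So a return to vehicle levels wouldn't establish ferroptosis dependence. I'll add ferrostatin-1 alone and test the induction-by-inhibitor interaction by two-way ANOVA on log concentrations. The ratio of co-treatment to inhibitor alone should be near one, and clearly below four, before I claim rescue. I'll also incubate medium without cells, since dying cells stop consuming the oxylipins it already contains. I'll call a lipid released only if induced wells exceed both that medium and vehicle.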